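When success takes several steps, verifying the early ones shows only that success remains possible.

Take LOVTRAP, which uses light to let a protein off a mitochondrial tether. Darkness quickly returns the light sensor to its binding state, but the protein may not return, probably in part because the tethers have clumped together.

Or take a gene put back into a Leishmania parasite. Its protein appears in culture and its transcript appears in the insect host, yet the protein can be undetectable in that insect. The explanation is unknown. In either case, someone watching only the earlier event would report a recovery that had not occurred.

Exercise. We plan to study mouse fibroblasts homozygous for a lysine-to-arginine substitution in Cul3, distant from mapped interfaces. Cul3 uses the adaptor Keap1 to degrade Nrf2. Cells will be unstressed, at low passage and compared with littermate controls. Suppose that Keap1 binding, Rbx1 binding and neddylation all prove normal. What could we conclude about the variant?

Solution. All three observations precede the event of interest. The assembled ligase matches the reset sensor and the parasite's transcript, while Nrf2 destruction matches recapture and protein production. We could conclude that the complex forms and is neddylated. Calling the variant neutral would risk crediting it with activity it lacks.

The comparisons cannot say which later step might fail. That hint comes from human CUL3, where a conservative substitution outside known interfaces can preserve these three properties yet impair degradation, apparently by making the adaptor SPOP worse at binding a substrate. Whether Keap1 can be affected similarly needs testing.

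Treat both genotypes briefly with a proteasome inhibitor, so that surplus Nrf2 in one cannot disguise weak binding. Pull down Keap1 and compare Nrf2 per recovered adaptor. In separate, uninhibited cultures, deplete Cul3 or Keap1 and verify the knockdowns. Nrf2 should accumulate wherever the ligase was working. A response confined to controls would suggest that the variant pathway was already inactive, which should be confirmed by measuring Nrf2 half-life.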